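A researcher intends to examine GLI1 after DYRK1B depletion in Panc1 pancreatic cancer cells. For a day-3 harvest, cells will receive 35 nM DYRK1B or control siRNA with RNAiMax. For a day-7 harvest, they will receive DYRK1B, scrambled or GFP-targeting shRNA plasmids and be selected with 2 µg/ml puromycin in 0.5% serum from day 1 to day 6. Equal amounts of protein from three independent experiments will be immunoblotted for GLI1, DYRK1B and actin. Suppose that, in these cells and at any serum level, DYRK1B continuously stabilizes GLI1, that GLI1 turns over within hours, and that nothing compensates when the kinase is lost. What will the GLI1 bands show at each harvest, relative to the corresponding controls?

Let's start with the kinetics. If DYRK1B continuously stabilizes GLI1, and GLI1 turns over within hours, then GLI1 should follow the kinase down with little lag. Three days is normally enough for siRNA to deplete its target, and with no compensation we have nothing to drive a rebound by day 7.

We do change from siRNA to shRNA between harvests, so could the method alter the answer? It could change the depth of knockdown, but reversing the direction would take an off-target effect strong enough to outweigh the loss of stabilization. Nothing here suggests one. Each arm has its own controls, and the stabilization holds at any serum level.

We might also wonder whether selection in low serum favors cells that retain DYRK1B, since the kinase helps quiescent cells survive. That could soften the decrease, but erasing it would require the survivors to have essentially escaped knockdown. Puromycin enriches for cells carrying the plasmid, and the DYRK1B blot would reveal such an escape.

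So we expect weaker GLI1 bands at both day 3 and day 7 relative to their respective controls, with DYRK1B reduced and actin about even. The size of each drop should broadly follow the knockdown achieved, so the two need not match.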